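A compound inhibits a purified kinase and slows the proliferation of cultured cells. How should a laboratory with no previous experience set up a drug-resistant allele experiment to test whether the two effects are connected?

Make a version of the kinase that works normally but binds the compound poorly, then ask whether cells carrying it keep proliferating in the drug. A rightward shift in the growth curve is strong evidence that the effects are connected.

Choose four to six substitutions using a structure or docking model. Start with bulkier gatekeeper residues, such as threonine to methionine or isoleucine, and any resistance mutations known in related kinases, leaving catalytic residues alone. Purify these alongside wild type and measure specific activity, ATP Km and IC50, including at 1 mM ATP to approximate the cell. Read phosphorylation of a separate substrate, because crippled mutants can still autophosphorylate. Aim for at least tenfold resistance with activity as close to normal as possible, since the most resistant mutant is often too feeble to rescue.

For a first attempt, express your best two mutants by lentivirus at near endogenous levels, using selected pools to avoid clonal quirks. Include empty vector, equally expressed wild type and a kinase-dead version of one resistant allele. CRISPR knock-in is slower, but better if extra kinase alters growth.

Seed roughly 1,000 to 3,000 cells per well in 96-well plates, checking beforehand that they stay subconfluent. Treat for 72 hours with nine threefold dilutions around the growth EC50, holding DMSO at 0.1%. Count cells in triplicate wells on three separate occasions, and include an unrelated antiproliferative drug, whose curve should not move. Also blot for a substrate's phosphorylation after one to two hours of treatment.

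A convincing result is a shift of about fivefold or more in both phosphorylation and growth, specific to the active resistant alleles. If only phosphorylation is rescued, another target probably limits growth. If neither is rescued, check the mutant's expression and activity before concluding anything. A weakened knock-in may grow normally by leaning on another kinase, masking resistance if your compound hits that too. In that case, expect extra sensitivity to a selective inhibitor of the backup, but not to a second target inhibitor that spares it. Should no designed mutant work, select resistant cells in the compound and sequence the kinase.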